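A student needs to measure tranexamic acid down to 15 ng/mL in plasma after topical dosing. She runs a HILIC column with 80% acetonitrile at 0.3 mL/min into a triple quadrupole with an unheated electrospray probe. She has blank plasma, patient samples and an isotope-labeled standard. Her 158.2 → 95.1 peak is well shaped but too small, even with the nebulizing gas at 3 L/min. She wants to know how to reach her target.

A small amine sprayed from acetonitrile-rich eluent through an unheated probe can appear almost entirely as [M+ACN+H]⁺, which lies 41 m/z units above [M+H]⁺.

**1. Why might her peak be small, and how can she find out?**

More nebulizing gas and faster LC flow both favor this adduct, so [M+H]⁺ can disappear even as total signal rises. One transition cannot distinguish that shift from poor ionization. She should acquire full scans through the column under her intended conditions, since flow injection can overstate the share of [M+H]⁺. She should then vary both flows, recording absolute intensities near 158.2 and 199.3, and repeat with high drying gas and a hot desolvation line.

**2. What should she monitor if the heavier ion still dominates?**

She should make it her precursor, because further efforts at declustering may not restore [M+H]⁺. She can quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. These skeletal fragments are more selective than simple acetonitrile loss. She should monitor the labeled standard's adduct too, and calibrate on area ratios to compensate for variable adduct formation.

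A starting point is 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. Once chosen, these settings must stay fixed. Cutting acetonitrile sharply would sacrifice HILIC retention.

**3. How does she establish that the assay works?**

The adduct may lower her quantification limit roughly sixfold, but that expectation rests on signal-to-noise estimates from one instrument model. She must extend calibration to 15 ng/mL and verify accuracy within ±20% and a CV of at most 20% there. Wherever both precursors are measurable, she should compare calibration slopes, matrix factors and patient concentrations. If [M+H]⁺ performs better in plasma at reduced flows, she should keep it.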